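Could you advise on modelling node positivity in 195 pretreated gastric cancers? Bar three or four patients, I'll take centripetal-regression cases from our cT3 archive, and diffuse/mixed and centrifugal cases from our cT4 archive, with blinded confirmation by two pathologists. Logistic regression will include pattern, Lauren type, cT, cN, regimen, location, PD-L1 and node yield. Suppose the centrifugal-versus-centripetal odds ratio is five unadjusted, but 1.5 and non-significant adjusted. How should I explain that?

The tempting explanation is that depth of invasion accounts for the association, so consider what the model needs to show that. Regression adjustment was built for data in which the compared groups overlap, with different patterns occurring at the same cT stage. In your sample, centripetal almost always means cT3 and centrifugal almost always means cT4. Separating pattern from stage therefore rests on three or four patients.

That is severe collinearity. With reasonably balanced archives, I'd roughly estimate a variance inflation factor of 12 to 16, making the standard error three to four times larger. Your interval around 1.5 could easily run from about 0.1 to 20, covering both no effect and the original five. Changing one exceptional patient's nodal status could move the estimate drastically.

The crude estimate is no safer. Because cT4 tumours are more often node-positive, your selection builds stage, and any other archive difference, into that odds ratio. Dropping cT would just restore the confounding, and penalisation cannot supply the missing comparisons.

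I would report that pattern and cT were almost completely confounded by sampling, so their separate contributions cannot be estimated usefully. The fall to 1.5 shows neither that stage explains the association nor that pattern lacks independent value. Show the pattern-by-cT table and the confidence intervals. To answer the question, sample both archives regardless of pattern and compare within stage. As planned, only centrifugal versus diffuse/mixed within cT4 has adequate overlap.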